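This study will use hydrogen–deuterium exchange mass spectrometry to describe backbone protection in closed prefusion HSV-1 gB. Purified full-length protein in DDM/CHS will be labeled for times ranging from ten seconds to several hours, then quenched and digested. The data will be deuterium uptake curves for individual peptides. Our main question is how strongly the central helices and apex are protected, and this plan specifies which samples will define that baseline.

No sample carrying H516P or N511P will contribute to the closed baseline. Although H516P is the conventional prefusion stabilizer, each of these prolines holds full-length, detergent-solubilized gB in an open, primed conformation. That is a property of the protein preparation, whichever instrument reads it. Its uptake curves would describe a kinked helix and a cracked apex in precisely the regions of interest.

We will instead prepare two constructs without either proline. S392C/A527C will supply a uniformly closed population, which matters because exchange measurements pool all the molecules in the tube. Wild type will supply native local structure. It is about three-quarters or more closed, with roughly a tenth open and a tenth postfusion, so its curves will be reported as those of a mostly closed mixture.

Both samples will be labeled, reduced and digested under identical conditions, with the same back-exchange correction. Direct comparisons will use only peptides common to both.

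Because the disulfide distorts the loop carrying residue 392, that loop and any peptide spanning residue 527 will be reported from wild type. All other baseline values will come from S392C/A527C.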